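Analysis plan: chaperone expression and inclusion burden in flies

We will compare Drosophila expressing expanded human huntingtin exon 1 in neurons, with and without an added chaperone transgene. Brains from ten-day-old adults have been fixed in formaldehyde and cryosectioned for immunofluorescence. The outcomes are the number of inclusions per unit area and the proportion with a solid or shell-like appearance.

The usual choice would be one huntingtin monoclonal, but one clone can miss inclusions or outline those that another fills. We will therefore co-stain, without retrieval, using rim-labeling and pure proline-repeat antibodies from different hosts. Inclusions detected in either channel will be counted, and their central line profiles compared. A shell filled by the other antibody will be interpreted as differing epitope availability, with general antibody exclusion unlikely. Shells in both channels will remain unexplained. Because these patterns may not transfer to flies, we will first test several clones on transgenic and nontransgenic sections.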